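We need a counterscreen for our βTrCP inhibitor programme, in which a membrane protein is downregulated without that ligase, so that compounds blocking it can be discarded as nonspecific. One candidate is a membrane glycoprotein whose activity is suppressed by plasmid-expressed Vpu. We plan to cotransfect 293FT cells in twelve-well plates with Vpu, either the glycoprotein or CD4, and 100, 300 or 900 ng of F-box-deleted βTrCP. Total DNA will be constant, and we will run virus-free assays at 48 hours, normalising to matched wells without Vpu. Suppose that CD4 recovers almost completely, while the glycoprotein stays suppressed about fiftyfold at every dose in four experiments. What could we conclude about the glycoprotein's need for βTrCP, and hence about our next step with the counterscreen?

You could conclude that the glycoprotein's suppression resists a dominant negative that rescues CD4. Whether that means independence from βTrCP depends on what else could produce the same pattern.

Several alternatives fall away. CD4 recovery shows that the construct is expressed and works, constant DNA and matched Vpu-free wells account for general effects on expression, and four experiments make chance unlikely. Escape through the other βTrCP paralogue is not a sufficient explanation alone, because the truncated protein occupies the site on Vpu that both use.

Incomplete inhibition is harder to dismiss. The dominant negative competes with endogenous βTrCP without removing it, and CD4 tells you only that activity has fallen below what CD4 degradation needs. If the glycoprotein is less abundant or more efficiently targeted, a small remainder could still suppress it. The flat dose response seems reassuring, but fiftyfold suppression leaves 1/50, or 2%, of the activity, which may reflect a saturated effect or the assay floor. Substantial inhibition could then go unseen at all three doses.

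Vpu might really act without the ligase, for example by binding and retaining the glycoprotein, and an activity readout would not distinguish that from degradation. But your result fits both explanations, and choosing wrongly is costly. If the glycoprotein needs only a little βTrCP, your most complete inhibitors could rescue it and be discarded as nonspecific.

I would therefore treat its dependence as unresolved and discard no compounds on this assay yet. Your next step should be to repeat the virus-free comparison after removing both βTrCP1 and βTrCP2, for example by knocking out one and acutely depleting the other. Confirm the loss through protein levels and accumulation of an endogenous substrate such as β-catenin, and lower the Vpu dose until suppression is clearly submaximal, so that partial rescue would show.

Adopt the counterscreen only if suppression persists undiminished under those conditions. I lean modestly towards your seeing some rescue, which would disqualify this candidate, but I am much surer that the dominant-negative result alone cannot qualify it.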